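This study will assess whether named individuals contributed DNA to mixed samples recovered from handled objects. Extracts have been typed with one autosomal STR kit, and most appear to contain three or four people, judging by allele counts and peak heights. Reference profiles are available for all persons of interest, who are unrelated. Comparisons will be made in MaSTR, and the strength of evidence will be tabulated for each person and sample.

The reported statistic will be the Overall LR ("sub-sub-source"), with its definition verified in our version. Locus LRs are multiplied within each contributor position, and those products are averaged, which addresses contribution in any position. The Simple LR ("sub-source") will not support conclusions, because it ignores position between loci and tends to exceed 1 for non-contributors when the count is one too high. Every plausible count will be run, and changed conclusions disclosed. Because supporting evidence is sparse, we will measure both statistics for non-contributors against deliberately overcounted known mixtures.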